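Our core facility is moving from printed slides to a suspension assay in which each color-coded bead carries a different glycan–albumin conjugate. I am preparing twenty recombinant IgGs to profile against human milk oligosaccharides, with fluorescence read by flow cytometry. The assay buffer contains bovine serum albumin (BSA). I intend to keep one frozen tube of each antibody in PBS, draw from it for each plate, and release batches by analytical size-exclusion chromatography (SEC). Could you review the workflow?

The most important change is to protect the antibodies before they are frozen. IgG frozen in PBS alone can acquire binding to particular conjugates, and revisiting one tube makes this worse. SEC can look normal throughout. Because the damage is in the antibody, switching to beads should not be expected to remove it.

1. Limit time in acid during Protein A elution, since acid also creates false binding. Follow with preparative SEC where you can.
2. Take absorbance readings and any SEC traces now. Reserve an unfrozen portion of each antibody and assay it early.
3. Mix 50 µL of 10% BSA with every 450 µL of antibody, and multiply the measured concentration by 0.9. The resulting 1% BSA suits your buffer. For material that needs later labeling, absorbance readings or SEC, use one volume of 1 M trehalose to four of antibody instead, giving 0.2 M. Competition by trehalose is untested, so prefer BSA for suspected glucose binders.
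4. Freeze 20 µL portions quickly and keep them at −80 °C. Thaw each in water for one use only.
5. Carry an IgG against a known protein through the same purification and storage, and put it on every plate.
6. Find the beads that report damage. Compare fresh control IgG with portions repeatedly frozen in PBS or held at pH 2.5 for five minutes and neutralized. Include dinitrophenylated BSA and a Kdo trisaccharide conjugate if available, since both are vulnerable on slides. Use whichever beads gain signal for batch release.
7. Question binding that tracks charge, needs a single linker, or occurs with the control. Favor hits shared by related oligosaccharides. Shelve antibodies that bind only the damage-reporting beads, retest valuable ones after preparative SEC or new expression, and verify hits by another technique.

The supporting evidence comes from one array platform and short-term freezing. Check your beads and storage times by comparing thawed aliquots with the early unfrozen results.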